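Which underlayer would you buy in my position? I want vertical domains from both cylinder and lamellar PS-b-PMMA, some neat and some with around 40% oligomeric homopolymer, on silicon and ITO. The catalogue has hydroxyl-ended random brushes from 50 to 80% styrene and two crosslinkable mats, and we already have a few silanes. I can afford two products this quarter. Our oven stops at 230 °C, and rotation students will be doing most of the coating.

I would buy the two crosslinkable mats, provided they cure at 230 °C or below and their compositions suit. Aim for about 55 to 60% styrene for neat lamellae and 65 to 70% for neat PMMA cylinders. Mats don't depend on grafting to the oxide, so they transfer better between silicon and ITO and forgive uneven cleaning by new students.

Check the cure before ordering, since epoxy types generally fit your oven, whereas benzocyclobutene types usually want about 250 °C. Replace any mat that fails either condition with the hydroxyl brush nearest 58% for lamellae or 68% for cylinders. Brushes work well on silicon but are less consistent on ITO. I would skip the silanes, which are sensitive to humidity and technique.

Clean with UV ozone or oxygen plasma, spin the mat from about 0.3 wt% in toluene for roughly 10 nm, and cure as specified under nitrogen or vacuum. For brushes, use 1 wt% and allow a few hours at 200 °C. Rinse either in toluene, and have students check thickness and water contact angle on a silicon witness chip.

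Those pairings may fail for your blends. With that much homopolymer near 1 kg/mol, a roughly 70% styrene brush can lay cylinders flat yet stand lamellae up, probably because short chains gather at the substrate and change which orientation it favours. Mats and very thin films may differ, so test each blend on both underlayers and check a cross section by SEM. Cylinder blends may need a third composition next quarter.

Keep the added homopolymers in the diblock's own ratio. Try three film thicknesses around one period on each surface, and anneal blends nearer 180 to 190 °C, since oligomers can evaporate.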